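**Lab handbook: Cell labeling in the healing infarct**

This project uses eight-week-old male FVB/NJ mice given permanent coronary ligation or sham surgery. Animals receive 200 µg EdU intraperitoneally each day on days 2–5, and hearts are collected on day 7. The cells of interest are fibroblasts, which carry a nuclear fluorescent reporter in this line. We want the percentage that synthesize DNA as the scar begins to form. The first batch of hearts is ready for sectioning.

First-week injections mislead when the question concerns cardiomyocytes. Their DNA synthesis peaks around days 12–15 in this model, long after early doses have cleared. This project counts fibroblasts, which proliferate strongly during the first week. The existing schedule therefore suits the question, and the hearts should be processed as usual.

1. **Confirm the injection and collection dates.** EdU records replication shortly after each dose, so animals must share a schedule to be comparable.
2. **Collect five levels at 500 µm intervals from the suture toward the apex.** Infarcts are uneven, and one level can misrepresent the wound.
3. **Develop the EdU, detect the reporter and counterstain the nuclei.** Copper in the click reaction can dim fluorescent proteins, so use an antibody against the reporter if necessary.
4. **Outline infarct, border and remote regions with the EdU channel hidden.** This keeps bright clusters from influencing where you count.
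5. **Accept a cell only when both signals occupy the same nucleus.** Leukocytes and endothelial cells in the wound also carry EdU and would inflate the result.
6. **Report 100 × EdU-positive reporter nuclei / all reporter nuclei, by region.** Pooling would dilute the wound response with quiet tissue.
7. **Count enough positives for the precision you need.** With k positives, relative counting error is roughly 1/√k, so 100 gives about 10%. Enter one value per region per mouse, because sections from one heart are not independent.
8. **Compare the infarcts with the shams.** Injured tissue should show much more labeling. A wholly blank wound calls for a check of the injections and detection reagents.

Describe the result as the percentage of day 7 fibroblasts carrying label from days 2–5, which includes the daughters of labeled cells. No later cohort is needed to answer this question.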